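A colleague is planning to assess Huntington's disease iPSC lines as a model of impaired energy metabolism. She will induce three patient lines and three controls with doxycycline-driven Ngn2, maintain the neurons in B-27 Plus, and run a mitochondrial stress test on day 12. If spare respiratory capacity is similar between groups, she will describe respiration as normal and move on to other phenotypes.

The assay is suitable, but one medium at one age cannot support that conclusion. Presenilin-mutant Ngn2 neurons show no loss of spare capacity under these conditions, yet fall below controls when moved to a reduced-antioxidant recipe on day 5. With Ngn2 alone, that deficit is clear at day 20 but not day 12. Co-inducing miR-9/9* and miR-124 brings it out by day 12. The picture is not uniform across laboratories, and Huntington's neurons may or may not follow it, so she should find out directly in her lines.

The essential revision is to run two media at two ages.

1. Induce all lines with 2 µg/mL doxycycline for five days. If an early readout matters, co-induce the microRNAs in patients and controls alike.
2. On day 5, remove doxycycline and assign half of each line's wells to the usual medium.
3. Give the rest Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL BDNF, 20 ng/mL GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Renew both media every three days.
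4. Assay sister plates on days 12 and 20, recording basal oxygen consumption, the uncoupled maximum, and the rate remaining after rotenone and antimycin A.
5. Subtract that remainder from the other two rates, then divide maximal by basal. Compare patients with controls within each medium and age.
6. Count cells on both days and inspect the controls. A gap would be hard to interpret if healthy neurons were deteriorating too.
7. Confirm any deficit in a fresh differentiation.

She should make the new recipe her main condition if it reproducibly uncovers or increases a deficit while controls thrive, and otherwise stay with B-27 Plus. I recommend going ahead with the second medium and the day-20 plates added.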